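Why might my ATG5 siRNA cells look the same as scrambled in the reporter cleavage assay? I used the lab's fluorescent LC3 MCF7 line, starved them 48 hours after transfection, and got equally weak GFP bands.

My first suspicion is that the assay isn't detecting autophagy, because your starved scrambled cells should be the positive control and they're weak too. In mammalian cells, starvation can make lysosomes digest free GFP about as fast as it appears. Try two to four hours in EBSS, after two washes, with a low chloroquine titration of about 5 to 25 µM. Partial inhibition preserves the fragment, whereas a full block prevents cleavage.

Check which reporter the line carries, too. A tandem red-green LC3 can release a product near 55 kDa, with little at 27 kDa. If the full-length band is also faint, check expression by microscopy and re-sort or thaw an earlier vial.

The other likely cause is incomplete knockdown, since a little ATG5 sustains considerable autophagy. Blot your existing lysates for the ATG12-ATG5 conjugate, also near 55 kDa, on a separate membrane. Aim for about 90% loss, and extend to 72 hours or transfect twice if needed.

Next time, run both siRNAs fed, starved, and starved with low chloroquine. A fragment that rises only in scrambled cells means the assay works. If cleavage stays weak, measure endogenous LC3-II with and without 100 nM bafilomycin A1 for the last two hours.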